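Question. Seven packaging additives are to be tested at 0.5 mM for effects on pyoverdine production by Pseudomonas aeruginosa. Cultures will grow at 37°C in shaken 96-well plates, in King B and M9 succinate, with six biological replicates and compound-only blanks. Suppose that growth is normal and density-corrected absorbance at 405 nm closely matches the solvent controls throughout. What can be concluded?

Model answer. Scattering by undissolved additive is the obvious concern, but the blanks allow for it. More important is that one condition never varies. Repetition cannot expose a bias built into every repeat. Thus X-ray spectra from different spots on a leaf can agree about a metal's chemistry yet misrepresent the whole, possibly because only metal-rich spots are measurable.

Here every observation comes from a well. Restricted oxygen there probably lowers production even in controls, so real inhibitors could be declared inert in both media.

We can conclude only that the additives have no detectable effect in microplate cultures. Plates can miss reductions as large as about 80%, though this is known from just one strain. For a wider claim, retest all seven at 0.5 mM in 50 mL flasks holding 5 mL, shaken at about 180 rpm. Run matched plates simultaneously, give each format solvent controls and at least three biological replicates, and require the intervals to exclude a meaningful change in both.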